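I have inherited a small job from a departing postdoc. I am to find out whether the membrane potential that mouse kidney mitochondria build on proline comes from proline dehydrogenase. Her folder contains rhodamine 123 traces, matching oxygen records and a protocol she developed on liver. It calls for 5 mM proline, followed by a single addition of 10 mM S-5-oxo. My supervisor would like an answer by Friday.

The protocol was developed on liver, and my samples are kidney. That matters because 10 mM S-5-oxo curbs proline respiration in the former while barely touching it in the latter. If I copy her method, I could get a flat trace with the enzyme working throughout.

I'll build the test around tetrahydro-2-furoic acid (THFA), since both tissues respond to it. First I'll measure respiration with 2 mM ADP and proline as the only fuel, stepping THFA through 2, 5 and 10 mM. Proline stays at 5 mM so that competition is comparable.

Then I'll follow potential. I want to see it hold through rotenone and atpenin A5, collapse with myxothiazol, and weaken with THFA in a separate run. That pattern earns a yes on Friday, whatever S-5-oxo does.

I'll keep her compound as a side comparison, with liver as its positive control. The tissue difference has only one laboratory behind it, and my dye might catch a slight effect that the oxygen electrode misses.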